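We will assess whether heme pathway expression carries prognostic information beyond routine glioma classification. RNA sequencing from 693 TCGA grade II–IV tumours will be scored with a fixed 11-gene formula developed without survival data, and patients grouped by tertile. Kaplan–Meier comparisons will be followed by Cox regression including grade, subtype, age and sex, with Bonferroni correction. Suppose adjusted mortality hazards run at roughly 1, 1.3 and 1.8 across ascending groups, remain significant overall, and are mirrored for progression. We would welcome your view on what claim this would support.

Let's start with what the Cox model compares. Among patients of the same grade, subtype, age and sex, the middle group has roughly 30% higher mortality hazard than the lowest, and the top group roughly 80% higher. The formula was fixed without survival data, so we haven't fitted the score to the outcome it is being tested against.

Could the boundaries have manufactured this? That would be a real danger if we tried many cutpoints and kept the best. Tertiles are set by the score distribution alone, however, and if the score carried no added information we would expect adjusted hazard ratios near one wherever we cut. Grouping usually loses information and power. Moving the boundaries would alter the exact estimates, but is unlikely to abolish an ordered gradient with about 231 patients per group. A continuous fit would help describe its shape.

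Could the score merely be restating tumour class? That could explain much of the Kaplan–Meier separation, but our claim rests on the adjusted model. We are taking subtype in its routine sense, incorporating IDH mutation and 1p/19q codeletion, so the strongest competing explanations are already included. If the labels were purely histological, we would need to add those markers. The progression result is reassuring, although it shares patients and many events with overall survival.

We can therefore claim that higher heme pathway expression scores are associated with progressively worse overall and progression-free survival, and carry prognostic information beyond grade, subtype, age and sex in this cohort. That answers the question posed. It doesn't establish that heme metabolism drives aggressiveness or that the tertile boundaries are biological thresholds, and clinical use would require showing improved prediction in an independent cohort.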